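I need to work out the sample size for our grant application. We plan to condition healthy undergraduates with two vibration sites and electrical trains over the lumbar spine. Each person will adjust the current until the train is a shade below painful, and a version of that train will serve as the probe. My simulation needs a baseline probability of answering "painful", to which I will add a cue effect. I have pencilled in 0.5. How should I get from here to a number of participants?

These answers come out of two different settings. People first choose a current with their own hand on the control, and later judge pulses that a computer delivers among cues and painful trials. The level does not carry over: I should expect about three quarters of probes to be called painful. Cutting a five-pulse calibration train to three and recalibrating between blocks still leaves that overshoot. Ratings sit only about five points above threshold on a −50 to +50 scale, but my outcome is yes or no, so that matters.

My 0.5 therefore has to be earned before it goes into the simulation.

1. I will pilot the exact probe, delivered by computer after both cues, mixed with the painful and non-painful conditioning trials.
2. I will compute painful answers divided by probes for each cue and average the two. I will repeat this after every recalibration, since self-set currents roughly double over a session.
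3. If the average stays around 50%, I will keep the probe. If it is much higher, I will first try two pulses, or a calibration target of −10 in place of −5. Neither is an established fix, so either means another pilot.
4. If I lower the target, I will confirm that the painful conditioning train still hurts. Even seven pulses are only mildly painful on average at the −5 setting.
5. I will simulate the analysis I will really run, which is the within-person difference between cues with an identical probe. I will take the baseline and its spread between people from the final pilot.

I will also simulate a baseline of 0.75 with a smaller cue difference. Conditioning remains detectable there, but a ceiling could shrink it. I will budget for the pilots and request whichever of the two sample sizes is larger.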